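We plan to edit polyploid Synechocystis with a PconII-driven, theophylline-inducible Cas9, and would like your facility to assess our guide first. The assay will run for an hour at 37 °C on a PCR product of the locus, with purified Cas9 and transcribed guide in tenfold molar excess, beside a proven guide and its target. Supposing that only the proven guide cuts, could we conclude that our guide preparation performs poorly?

Poor cutting in a project with a modest promoter does raise the question of whether enough enzyme was made. A system kept quiet before induction may also deliver too little afterwards. In Synechocystis, that is probably why PconII designs edit the roughly twenty chromosomes inefficiently, whereas Ptrc with its full leader and tight riboswitch B works. A sound guide could take the blame.

That explanation requires the cell to be supplying the Cas9. In this assay we pipette it in, with ten molecules for every target, and your promoter takes no part. The proven guide would show that the enzyme and buffer work.

So yes, read the gel in the ordinary way. We will run the assay as requested, and if your target stays intact, remake or replace the guide.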